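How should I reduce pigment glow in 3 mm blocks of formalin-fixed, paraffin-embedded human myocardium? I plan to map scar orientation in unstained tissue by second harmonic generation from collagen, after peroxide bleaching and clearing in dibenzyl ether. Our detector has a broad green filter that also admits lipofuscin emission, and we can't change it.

Best answer. Quenching in a thick, cleared sample raises the question of whether the wanted light will be lost with the unwanted. In immunolabeled blocks, copper sulfate applied after staining can suppress both, probably by acting on antibody-bound fluorophores. Labs differ on this, so anyone using antibodies should put copper first and verify that their labeling holds.

That problem needs a fluorescent label, and your tissue has none. Second harmonic light comes from scattering by ordered collagen, so there is no dye to quench and no staining step to schedule around.

Just use copper at the customary point, as the last treatment before dehydration. Soak the bleached, washed blocks in 10 mM copper sulfate in 50 mM ammonium acetate, pH 5, for three hours in darkness. Wash in PBS twice for an hour and then overnight, dehydrate, and clear.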